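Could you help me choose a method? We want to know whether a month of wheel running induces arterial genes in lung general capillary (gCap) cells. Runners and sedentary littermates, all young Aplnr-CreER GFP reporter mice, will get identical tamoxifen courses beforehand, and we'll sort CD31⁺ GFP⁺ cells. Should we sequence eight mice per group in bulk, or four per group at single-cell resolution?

Most people would ask about tamoxifen altering transcription, but your groups are matched for that. My concern is that you're looking in one cell type for its neighbour's genes. When a selection admits some of those neighbours, an average can't distinguish more neighbours from more expression.

Your neighbours are labelled arterial cells. If running changes how many you recover, bulk Gja5 could rise, and you'd report arterialisation without any capillary having changed.

Take the single-cell route. A CD31⁺ GFP⁺ sort from this line is gCap-enriched, with unmeasured purity. Roughly 4% of labelled cells in sections sit in arteries and veins, and imaging may miss the smallest vessels. Gate live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, then separate gCap, arterial and venous cells by their whole profiles. Don't rely on Gpihbp1, which labelled venules share. Compare expression within gCap cells, with each mouse as a replicate, and report the proportions of the other cells separately.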